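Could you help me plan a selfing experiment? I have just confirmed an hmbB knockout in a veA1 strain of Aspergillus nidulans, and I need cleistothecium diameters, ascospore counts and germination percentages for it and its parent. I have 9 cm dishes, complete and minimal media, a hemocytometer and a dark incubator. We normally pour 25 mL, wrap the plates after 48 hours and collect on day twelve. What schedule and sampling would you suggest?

The most useful change is to pour 40–45 mL per dish and never wrap those plates. Wrapping leaves this knockout with miniature, almost empty cleistothecia, and simply leaving an ordinary plate unwrapped does too. Depth combined with a loose lid allows a few to reach about 200 µm and hold hundreds of times more spores. Your parent will fruit regardless, so it cannot tell you whether conditions suit the mutant.

On the first day, prepare deep plates for both veA1 strains. Use complete medium, where the effect is known, as well as minimal. Add wrapped plates and unwrapped 25 mL plates for comparison. Spot the inoculum so that colonies will have free margins, and incubate at 37 °C in total darkness. Avoid airtight boxes and check regularly for drying.

Make enough plates for separate collections at two, four and six weeks, because day twelve is too early to judge yield. Expect on the order of a thousand, ten thousand and a hundred thousand spores per large body, respectively. Viability moves the other way, from around 1% to under 0.1% to essentially none, so week four is a sensible compromise.

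At each collection, go to the colony's rim, where the large bodies develop. Note how common large and miniature ones are, and keep their data apart. Clean at least ten, measure them, and crush each into a known volume for counting. Do not count the reddish granules from defective bodies.

Spread 100,000 or more mutant spores, pooled if necessary, and calculate percentage viability as 100 × colonies / ascospores plated. Dilute the parent much further. Its bodies should measure 180–300 µm and contain 100,000 to a million spores, about 30% of them alive.

State volume, closure, age and sampling position in your results. The mutant seems to need moderate oxygen restriction, but that is an inference from sparse evidence, and your dishes may need a somewhat different volume.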